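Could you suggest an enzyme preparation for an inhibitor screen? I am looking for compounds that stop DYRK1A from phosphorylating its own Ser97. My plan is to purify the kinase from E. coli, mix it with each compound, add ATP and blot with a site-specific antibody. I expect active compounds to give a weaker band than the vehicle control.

Make the Y319E mutant and express it in E. coli Rosetta(DE3)pLysS from a cold-shock vector, with 1 mM IPTG for 24 hours at 6 °C. It starts low in phospho-Ser97 and gains it with ATP. Wild type modifies this serine while folding and adds essentially none once purified, even after cold expression or phosphatase treatment, leaving nothing to inhibit. Add compounds before ATP and calculate activity as (compound − no ATP)/(vehicle − no ATP). Screen on the mutant, then confirm hits on wild type by adding them before cell-free translation or before induction in cells.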